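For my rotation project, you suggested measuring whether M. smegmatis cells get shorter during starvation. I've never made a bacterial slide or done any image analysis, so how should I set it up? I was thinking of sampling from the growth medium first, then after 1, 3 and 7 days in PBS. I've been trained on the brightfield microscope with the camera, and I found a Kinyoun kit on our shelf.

I'd photograph simply stained smears and measure them in Fiji, which is free. Your timepoints are good. Use just the kit's carbol fuchsin, skipping the decolouriser and counterstain, since starved cells can lose acid-fastness and drop out of your measurements.

- Grow three independent cultures to an OD600 of about 0.5 and sample day 0. Wash twice and resuspend in PBS with 0.05% tyloxapol, then shake at 37°C. Avoid Tween, which they can eat.
- Spread 10 µL on a poly-L-lysine slide, because cells in PBS wash off plain glass. Wash the day 0 sample too, so all slides match.
- Air-dry, fix in methanol for two minutes, stain for five, rinse gently and dry.
- Use the 100x oil objective, keep the settings constant and save TIFFs. Photograph a stage micrometer for Fiji's Set Scale.
- With filenames blinded, trace 100 to 200 separate cells per sample using the segmented line tool, pressing M to measure. Compare the culture medians, since cultures are your replicates.

Practise on spare culture first. Expect growing rods of roughly 3 to 7 µm, and dilute if they overlap. For the real run, store the fixed slides and stain them together.

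If you can borrow a phase contrast microscope, live cells on 1.5% agarose pads in PBS avoid drying shrinkage and suit automated measurement with MicrobeJ.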